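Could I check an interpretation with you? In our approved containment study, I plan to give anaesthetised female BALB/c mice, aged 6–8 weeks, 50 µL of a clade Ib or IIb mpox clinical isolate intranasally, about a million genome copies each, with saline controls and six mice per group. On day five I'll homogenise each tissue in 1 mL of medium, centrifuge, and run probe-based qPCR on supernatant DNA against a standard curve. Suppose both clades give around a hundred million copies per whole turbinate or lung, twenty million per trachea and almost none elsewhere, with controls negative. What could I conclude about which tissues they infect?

My first thought is whether leftover inoculum could explain the airway signal. Each mouse receives about a million copies, yet a turbinate or lung yields a hundred times that, and the trachea twenty times. Even complete retention would supply only 1% and 5% of those signals, so the dose would have to be underestimated enormously for this to matter.

Next I consider handling. Centrifugation discards some cell-associated poxvirus, and tissue extracts can inhibit PCR. Both lower the counts, so they cannot create the increase, although they could hide a faint signal elsewhere. Anaesthesia and a 50 µL volume also carry inoculum directly into the lungs, so lung positivity needn't reflect spread from the nose.

Could the trachea simply hold new virus carried up in mucus? Some probably is, but a load one fifth of the lung's in such a small tissue favours local infection. Antigen staining would confirm that location.

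I would conclude that both clades replicate in the respiratory tract, involving the turbinates, lungs and very probably trachea, with little detectable dissemination on day five by this route in these mice. The data show genome amplification, while quantifying infectious virus would require titration.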